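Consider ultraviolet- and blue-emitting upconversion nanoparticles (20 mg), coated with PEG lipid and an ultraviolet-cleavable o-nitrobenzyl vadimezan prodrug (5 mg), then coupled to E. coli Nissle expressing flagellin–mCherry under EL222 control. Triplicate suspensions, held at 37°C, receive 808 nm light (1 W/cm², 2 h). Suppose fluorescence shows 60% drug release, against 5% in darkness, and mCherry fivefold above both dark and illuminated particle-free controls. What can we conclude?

I picture a bacterium with particles on its surface as the laser comes on. Could the prodrug steal its light? The nitrobenzyl group absorbs mainly ultraviolet, whereas EL222 responds to blue, so there is little competition. Any shading or toxicity from cleavage products would also lower expression, and so cannot explain a fivefold rise.

Over the next minutes, EL222 keeps reverting and being reactivated, sustaining transcription. The mCherry takes tens of minutes to mature, so much of it is visible by two hours, and it persists through transfer to the reader.

Does the cell get hot? Water absorbs weakly at 808 nm, and the illuminated particle-free control covers that. The particles may add some warmth, but warmth shortens EL222's active state and hardly cleaves a nitrobenzyl cage. With only 5% release in darkness at 37°C, a few extra degrees would not plausibly give 60%.

I conclude that near-infrared light, acting through the particles, triggers both drug release and flagellin–mCherry expression in the same suspension, and that the coating leaves the switch working. Secretion, flagellin activity and performance through tissue remain separate questions.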